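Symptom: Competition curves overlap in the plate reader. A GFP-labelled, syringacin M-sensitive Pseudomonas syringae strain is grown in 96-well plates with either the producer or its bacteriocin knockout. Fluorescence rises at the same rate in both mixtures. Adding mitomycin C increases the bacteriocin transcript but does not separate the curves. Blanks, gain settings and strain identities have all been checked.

Likely cause: The protein remains inside the producers, however strongly they are induced.

Remedy: Grow both mixtures on filter discs on agar for 16 hours, then dry the discs alone for 4 hours at about 33% relative humidity to release it. Regrow them, unrinsed, on fresh King's B overlays containing 1 mM CaCl₂ until hour 48. Resuspend and compare fluorescence between knockout and producer mixtures, including undried controls.

Check: Fluorescence is unvalidated here and can persist in dead cells, so confirm by plating that log10(sensitive CFU with knockout / sensitive CFU with producer) is positive.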